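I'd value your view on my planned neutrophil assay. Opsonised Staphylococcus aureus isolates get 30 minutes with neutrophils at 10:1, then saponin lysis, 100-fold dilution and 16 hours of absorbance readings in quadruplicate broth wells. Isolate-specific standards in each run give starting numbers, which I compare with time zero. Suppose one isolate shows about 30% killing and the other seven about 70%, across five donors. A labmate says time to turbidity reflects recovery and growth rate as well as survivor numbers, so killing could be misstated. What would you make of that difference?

I'll start by turning the difference into time. Survival of 70% versus 30% is a 2.3-fold gap, or about 1.2 doublings. With a doubling time of roughly 30 minutes, that shifts a growth curve by around 35 minutes.

Could growth rate explain it? Isolates can easily differ that much in time to turbidity, but each is read against its own standards in the same run and compared with its own time zero. Its ordinary growth rate and lag are therefore already accounted for.

Recovery is the fairer concern, because the standards haven't been inside a neutrophil. Injured survivors might restart late and be counted as fewer. That would overstate killing, so it can't readily make the unusual isolate's figure falsely low. To erase the gap, all seven others would need to suffer about 35 minutes more neutrophil-induced delay than that isolate, with no difference in deaths. Some delay is plausible, and ten minutes would turn a true 62% killing into about 70%. But I find it much less likely that delay explains the whole gap, consistently across seven isolates and five donors. Even then, the outlier would be tolerating neutrophil attack better.

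I'd read this as a real difference, with one isolate surviving these neutrophils roughly twice as well as the others. The exact percentages are growth-based estimates, which plating well-dispersed lysates of the outlier and one typical isolate could anchor. The assay doesn't tell me whether the advantage comes from escaping uptake or surviving after ingestion.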